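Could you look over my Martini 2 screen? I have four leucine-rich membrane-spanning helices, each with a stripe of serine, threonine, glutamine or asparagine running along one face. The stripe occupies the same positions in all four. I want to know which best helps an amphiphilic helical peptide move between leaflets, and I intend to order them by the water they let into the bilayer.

Ranking by water is the usual shortcut, and it can fail when polar residues sit at different depths, since central ones help partly by depleting midplane tails without extra wetting. Findings on that vary by lab, so test it if you ever move the residues. Your positions are fixed, though, and only the uncharged residue forming the stripe changes. In such a series, water follows the crossing barrier well. Run replicas of each helix alone for 1 μs, average the water beads within 2.5 nm laterally and 2.0 nm of the midplane, and take the wettest forward.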